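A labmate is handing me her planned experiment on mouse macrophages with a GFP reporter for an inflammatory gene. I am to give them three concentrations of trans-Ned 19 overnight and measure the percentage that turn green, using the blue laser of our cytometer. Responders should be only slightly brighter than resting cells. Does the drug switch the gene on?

A gate counts any cell that is bright enough, whatever supplies the light. Trans-Ned 19 brightens mouse CD4+ T cells in the GFP channel without UV, probably through its own fluorescence. My macrophages might brighten too, and negatives crossing a vehicle gate would pass for responders. I will therefore compare reporter-free macrophages in vehicle and at the top concentration, handled like the real samples. If they match, I will keep one gate. If they shift, I will try setting each concentration's gate on reporter-free macrophages given that same concentration.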